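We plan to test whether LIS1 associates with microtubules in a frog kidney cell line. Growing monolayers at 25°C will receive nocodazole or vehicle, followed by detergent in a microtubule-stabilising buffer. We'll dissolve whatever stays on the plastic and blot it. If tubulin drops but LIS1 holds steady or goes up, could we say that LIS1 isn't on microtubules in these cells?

Your sample is defined by what fails to wash away, and several structures meet that definition. A difference between such totals includes every route of gain or loss, whichever one you meant to study. Growers meet this when they equate manganese lost from a nutrient solution with plant uptake. Much never enters the plants, possibly because it precipitates, and only tissue analysis gives the true amount.

Your unlisted destination is the nucleus. If it gains LIS1 while microtubules lose it, you could dismiss a real binder. In human cells, nocodazole lowers residual tubulin yet raises LIS1, dynein, dynactin and BICD2, apparently through movement to the detergent-resistant nuclear envelope. In your frog line that is only a suspicion, but the band would still report just a net change, so it couldn't support your claim.

Stain LIS1 and tubulin on four sets of coverslips: vehicle and nocodazole, each intact and extracted. Add dynein and dynactin to the blot. If the complex relocates, they should rise together, and the treated cells should keep LIS1 at the nuclear rim after extraction.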